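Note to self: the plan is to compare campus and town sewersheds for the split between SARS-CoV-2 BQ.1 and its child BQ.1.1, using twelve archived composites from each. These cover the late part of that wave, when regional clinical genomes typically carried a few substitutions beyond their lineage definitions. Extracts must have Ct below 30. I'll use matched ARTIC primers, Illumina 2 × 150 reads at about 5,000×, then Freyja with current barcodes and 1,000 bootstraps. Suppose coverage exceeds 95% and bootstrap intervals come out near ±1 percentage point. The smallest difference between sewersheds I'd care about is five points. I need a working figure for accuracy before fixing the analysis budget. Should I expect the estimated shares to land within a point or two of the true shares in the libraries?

Read sampling is unlikely to be limiting, since at 5,000× an allele near 50% has a standard error of about 0.7 points. Scarce template is less worrying below Ct 30, and mainly affects how well a library represents the sewage. Matched primers remove an obvious source of differences between sites.

Freyja is most secure, however, when lineages differ at many positions and the genomes present match their barcodes. BQ.1 and BQ.1.1 share nearly everything, so their split rests on very few sites, chiefly spike R346T. Errors there have little opportunity to average out, and 95% genome coverage adds little reassurance.

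The extra substitutions therefore deserve attention. Those outside barcode positions are essentially ignored, and current barcodes accommodate designated descendants, which can be summed into their parent groups. But R346T arose repeatedly, both within BQ.1 and in other lineages circulating then. A BQ.1 genome that acquired it independently, or one carrying part of another sublineage's barcode, risks having its abundance misassigned. Late in the wave, with genomes typically exceeding their definitions, that risk cannot be dismissed. Nor need it cancel between sewersheds, because a campus transmission cluster could amplify one such genotype locally.

Bootstrapping would not reveal this. Every replicate resamples the same data and fits the same barcodes, so a biased estimate can still carry an interval of ±1 point.

Accuracy within a point or two should therefore not be assumed. Confidence is high that the intervals omit this error, but low about its size, and some samples may be estimated well. Budget for roughly five points per sample as a provisional allowance, enough to rival the difference of interest. Before interpreting a gap that small, replace the allowance with a measured error by running simulated reads from contemporaneous regional genomes, mixed in known proportions, through the same pipeline.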